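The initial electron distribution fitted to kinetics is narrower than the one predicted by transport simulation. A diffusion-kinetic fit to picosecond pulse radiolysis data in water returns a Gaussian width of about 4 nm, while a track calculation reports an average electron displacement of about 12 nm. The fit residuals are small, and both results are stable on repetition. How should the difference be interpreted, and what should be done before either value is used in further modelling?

The two numbers probably describe different quantities. If 4 nm is the standard deviation per coordinate, the mean radius is 6.4 nm and the root mean square radius 6.9 nm, leaving roughly a factor of two.

That remainder is plausibly model dependence. Kinetics mainly senses electrons near their reaction partners, whereas a long tail inflates the simulated mean. Elastic cross sections taken from ice can also scatter too weakly for the liquid, lengthening distances, especially below 20 eV. Small residuals and repeatability validate neither value.

Before using either, match the width definition, origin and starting energy spectrum, and compare full radial distributions. Then run the simulated positions through the same chemistry. If they reproduce the measured decay, there is no conflict. Otherwise, use the fitted width only within its own kinetic model, and revisit the cross sections. Rather than rescaling ice values, try liquid-derived elastic mean free paths with their matching angular distributions. Evidence for this swap is mixed, so check it against both your kinetics and photoinjection distances below 2.5 eV.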